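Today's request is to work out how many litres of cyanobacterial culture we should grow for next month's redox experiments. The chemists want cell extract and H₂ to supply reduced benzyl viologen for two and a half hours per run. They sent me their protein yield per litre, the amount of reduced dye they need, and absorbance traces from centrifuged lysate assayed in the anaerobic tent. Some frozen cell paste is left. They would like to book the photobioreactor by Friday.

The tempting calculation is to multiply the initial rate by 150 minutes and scale up the culture accordingly. But raw supernatant can quit after roughly half an hour, tent or no tent, so I could overpredict the output severalfold.

I need a preparation that lasts before I can size anything. I will make extract from the paste, pass it through a desalting column in anoxic buffer, measure the recovered protein, and bring it to 0.5 mg/mL with 2.5 mM freshly dissolved reduced glutathione. Both steps matter, since desalted extract alone still fades. I can hope for about twice the peak rate, with over half of that remaining at two hours.

Preparations vary and the evidence is narrow, so I will run raw, column-only, and column-plus-glutathione samples under the chemists' own gas and buffer. I will also try 2.5 mM glutathione in the reaction mix.

From calibrated, blank-corrected traces, I will read net µmol dye reduced per mg by 150 minutes. Litres per run then equal µmol required ÷ (that yield × mg recovered per litre). Their working extract must get the same treatment.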